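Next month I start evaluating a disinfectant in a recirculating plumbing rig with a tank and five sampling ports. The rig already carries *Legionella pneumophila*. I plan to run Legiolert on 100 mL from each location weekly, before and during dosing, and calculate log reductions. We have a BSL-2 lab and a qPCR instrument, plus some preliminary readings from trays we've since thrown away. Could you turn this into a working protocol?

The essential addition is to confirm wells from every tray before disposal. Other bacteria can give the same brown color or turbidity. One that colonizes a port can saturate its trays repeatedly, mimicking treatment failure, while the tank gives true positives. Blanks, positive controls, and dilutions won't identify the growth.

1. Draw about one liter per location. Set up the tray, then concentrate the remainder for qPCR and plating on buffered charcoal yeast extract (BCYE) agar.
2. After reading each tray, use random numbers to pick large and small positive wells. Sample them under BSL-2 containment and run *L. pneumophila*-specific PCR.
3. Decide beforehand how many to pick. When all n confirm, the one-sided 95% lower bound on the true-positive fraction is 0.05^(1/n). Five wells give 55%, and ten give 74%.
4. If every pick confirms, report the most probable number (MPN) together with n. If any fails, test the remaining positives and recalculate from confirmed large and small wells, or report the tray as unquantifiable. Don't multiply by the confirmed fraction, because MPN is nonlinear and saturation supplies only a lower bound.
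5. Streak PCR-negative wells on BCYE and retest the colonies. Identify recurring interferents by 16S rRNA gene sequencing.
6. Compare trays, plates, and bulk-water qPCR for each location. Suspect interference when trays saturate but plates are negative and qPCR detections are sporadic. Positive qPCR with negative culture may instead mean dead or nonculturable cells.
7. Calculate log reductions from confirmed results only. Your preliminary readings remain presumptive, so collect a new baseline.

Finding false positives would establish neither that *L. pneumophila* is gone nor that dosing works, and it would not show that dosing caused them. There is no general error rate to borrow, so track confirmation by location. You might later check less often where positives consistently confirm under stable conditions, but starting or changing the dose breaks that stability.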